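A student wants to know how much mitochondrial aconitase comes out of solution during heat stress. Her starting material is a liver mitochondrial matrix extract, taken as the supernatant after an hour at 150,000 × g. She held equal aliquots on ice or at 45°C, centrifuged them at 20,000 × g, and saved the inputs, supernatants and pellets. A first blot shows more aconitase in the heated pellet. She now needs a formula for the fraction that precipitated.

Begin by asking how a molecule could reach this pellet. When cells or whole mitochondria are extracted with mild detergent, a membrane protein can sediment in poorly extracted membranes or other easily dispersed material. Such experiments need a comparison of sonicated and unsonicated lysates before the pellet is interpreted.

Here, the starting material had already passed through a much harder spin than the one used for the assay. Membranes were removed, and the aconitase was in solution before heating began. No extraction step lies between the treatment and the measurement, so the ordinary calculation answers her question.

1. Let T be the aconitase in an aliquot. After incubation, an amount S stays dissolved and an amount P sediments, giving T = S + P.
2. Wash each pellet twice with PBS and dissolve it in buffered 8 M urea with 1% SDS, using the original aliquot volume. Equal volumes of pellet and supernatant now represent equal portions of the sample.
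3. Blot equal volumes in matched loading buffer, within the linear range of detection. The band intensities are kP and kS, where k is a shared response factor.
4. Confirm that the two bands add up to the input band, kT. A shortfall suggests degradation, handling loss or an incompletely dissolved pellet.
5. Divide the pellet band by the sum. The factor k cancels, leaving the precipitated fraction f = P/(P + S).
6. Calculate f(heated) − f(ice). The chilled aliquot accounts for carryover and for precipitation unrelated to heating.
7. Repeat with independent extracts, and report the mean difference with its uncertainty.

That difference is the additional share of aconitase driven out of solution by heat. Loose and compact precipitates both count toward the quantity she asked about, so she can proceed with the fractions she already has.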